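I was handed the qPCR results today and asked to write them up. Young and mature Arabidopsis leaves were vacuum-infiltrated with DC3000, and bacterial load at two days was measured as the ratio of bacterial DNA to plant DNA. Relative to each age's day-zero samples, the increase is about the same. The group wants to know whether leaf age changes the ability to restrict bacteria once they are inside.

I can't answer that from this strain alone. Wild-type DC3000 can overcome mature leaves' extra resistance, probably through coronatine dampening salicylic acid responses, and qPCR would miss that just as plating would. I'll repeat the infiltration with an existing coronatine-deficient strain beside its parent, calculate each log increase over 48 hours, and test whether the age effect depends on strain. A larger increase in young leaves for the mutant alone would reveal hidden resistance. Reports disagree, so I need that check here. Meanwhile, I'll write only "similar wild-type growth."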